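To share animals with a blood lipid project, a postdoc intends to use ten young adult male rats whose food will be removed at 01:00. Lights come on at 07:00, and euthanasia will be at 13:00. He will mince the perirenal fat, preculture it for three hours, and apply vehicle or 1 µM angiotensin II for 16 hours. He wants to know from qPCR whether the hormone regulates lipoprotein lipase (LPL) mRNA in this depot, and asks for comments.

An explant's LPL reading comes from the treatment acting on tissue that still reflects its donor's feeding and time of day. Perirenal fat from fed male rats responds to angiotensin II with lower LPL mRNA when taken six or twelve hours after lights-on. Fat taken at lights-on or mid-dark shows no detectable fall.

His hour is therefore well chosen, but these rats will have fasted for 12 hours, which removes the response even at the six-hour point. Ten animals could agree closely and still lead him to dismiss an active hormone.

Extending the preculture is not a dependable rescue. Even for collection time, it is unclear whether the effect persists after about two days in culture. His fixed three hours, dose and exposure can stay, with each rat's fat split between vehicle and hormone.

The shared animals would suit a question about fasted fat, provided fed six-hour fat ran alongside. For his present question, he should obtain separate rats, leave their food in until euthanasia, and collect at 13:00.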